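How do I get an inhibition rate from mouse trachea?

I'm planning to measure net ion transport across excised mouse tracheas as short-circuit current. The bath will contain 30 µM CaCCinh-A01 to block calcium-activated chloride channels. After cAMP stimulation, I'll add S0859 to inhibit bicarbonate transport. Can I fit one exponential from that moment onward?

**Best answer:** That would mix opposing responses, because S0859 produces a transient in mouse trachea even with your blocker present.

Plot secretion as positive. Time the transient against solvent in matched tracheas with the CFTR anion channel blocked, then try fitting your test traces after it ends. Don't subtract a blocked trace that settles below baseline. S0859 still inhibits current in CaCCinh-A01-treated mouse trachea, so you would remove real inhibition.

Delayed fitting still needs validation, so repeat it starting later. Keep a stable time constant, but if it shifts or the transient hides most of the decline, report just the absolute plateau drop.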